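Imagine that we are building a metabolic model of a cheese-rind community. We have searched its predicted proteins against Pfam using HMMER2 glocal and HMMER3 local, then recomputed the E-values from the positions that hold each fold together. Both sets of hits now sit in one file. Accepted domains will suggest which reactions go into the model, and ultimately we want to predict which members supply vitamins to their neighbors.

Now, a wrong domain can become an imaginary reaction, so ask yourselves whose wrong hits will look more convincing. You might pick HMMER2, because we have just forgiven its badly aligned loops. In fact, expect HMMER3. One likely reason is that it only shows us fragments that already scored well. Draw one line through that file and you let through a larger share of HMMER3's errors.

So we draw two lines. Take proteins whose superfamilies are known, and identify all the models that rightly match them. Run both searches against the entire library, rescore, and collect the hits to other models. For each program, plot the fraction of those hits passing against the fold-critical cutoff, and read off the cutoff at, say, one percent.

HMMER3's will probably be a hundred to a thousand times stricter. The evidence for that gap is slim, so try your cutoffs on fresh superfamilies before adding reactions. And remember that passing one percent of reported errors does not mean one percent of your accepted domains are wrong.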